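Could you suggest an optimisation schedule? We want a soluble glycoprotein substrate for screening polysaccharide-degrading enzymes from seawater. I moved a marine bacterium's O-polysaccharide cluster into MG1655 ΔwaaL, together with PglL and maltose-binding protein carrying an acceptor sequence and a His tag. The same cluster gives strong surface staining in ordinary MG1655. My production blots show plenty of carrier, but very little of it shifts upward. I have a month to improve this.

The usual approach is to screen inducer levels and temperatures, which assumes that a host making no O-antigen cannot interfere. However, MG1655 lacks O-antigen because wbbL is disrupted. The neighbouring genes survive a waaL knockout and can hold back foreign glycosylation.

Start by quantifying an unsaturated anti-His blot. Subtract background and calculate G/(G+U), with G the entire ladder and U the unshifted band. Confirm the ladder using glycan antiserum and a culture without PglL. Some waaL-only hosts convert well and need no editing, but your surface staining establishes only synthesis.

If the value is low, spend the first part of your month deleting wbbH through wbbL by lambda Red and excising the marker. Preserve wecA, and check that the marine pathway needs none of the enzymes being removed.

Then induce parent and mutant identically with the same plasmids, measuring both conversion and purified conjugate sugar per litre. Gains can approach an order of magnitude, though support comes from few systems and yours may differ. If little changes, turn to glycan supply and expression balance.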